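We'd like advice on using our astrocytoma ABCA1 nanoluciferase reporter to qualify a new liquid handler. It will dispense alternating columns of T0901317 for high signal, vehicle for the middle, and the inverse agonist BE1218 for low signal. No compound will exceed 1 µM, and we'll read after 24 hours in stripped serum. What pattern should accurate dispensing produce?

Some LXR ligands spuriously boost nanoluciferase, but that is a concern above 1 µM, which you won't exceed. Notice instead that one of your standards takes its expected value from a pharmacological label. A label records behaviour in particular assays, and a ligand can act differently elsewhere, probably because of the coregulators it attracts. Your supposed low columns could then outshine vehicle, and you would blame a sound instrument for carrying over agonist.

That is the pattern I'd expect: T0901317 highest, BE1218 next and vehicle lowest. BE1218 partially activates this reporter, although its structural relatives GSK2033 and SR9238, which bear the same label, suppress it. This can't be deduced from the chemistry, and it conflicts with earlier reports, so verify it.

Pipette curves of all three by hand, with vehicle and T0901317. Scale vehicle to 0 and the T0901317 maximum to 100. SRC1 recruitment to LXRβ can support an activator assignment, but choose your low standard from the compounds that give reliably negative values in these cells.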